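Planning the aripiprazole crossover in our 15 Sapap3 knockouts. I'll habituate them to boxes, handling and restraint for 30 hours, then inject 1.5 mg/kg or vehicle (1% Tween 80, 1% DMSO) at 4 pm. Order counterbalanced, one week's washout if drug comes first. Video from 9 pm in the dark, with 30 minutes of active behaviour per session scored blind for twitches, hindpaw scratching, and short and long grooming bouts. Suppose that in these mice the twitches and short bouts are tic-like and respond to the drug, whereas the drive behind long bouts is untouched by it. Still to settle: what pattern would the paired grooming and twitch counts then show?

An unchanged drive only gives an unchanged count if the mice have the same opportunity to express it, so I would first consider sedation. Aripiprazole can reduce movement, which could pull every category down together. However, you start five hours after a modest dose and score a fixed amount of active behaviour, so extra rest should mostly lengthen the video you need. Motor slowing would have to persist through active periods to suppress long bouts appreciably. Recording how long each mouse takes to accumulate its 30 minutes will help reveal that.

The categories could also interact. Removing tic-like events frees time for long grooming, and removing interruptions could join fragments into longer bouts. But twitches and short bouts are brief: as a rough illustration, losing sixty one-second events frees only about 3% of the session. A substantial rise in long bouts would require much of the session to have been spent scratching, or many short bouts to be fragments of long ones, which your premise gives little reason to expect.

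I would therefore expect most mice to show fewer twitches and fewer short bouts on aripiprazole than on vehicle, with paired differences in long bouts scattered around zero. Total bout count should fall, while total grooming time falls proportionally much less because long bouts carry most of it. Mean bout length and the long-bout share will rise without any increase in long grooming, so report absolute counts by category. Scratching should fall too if it is tic-like, although your supposition leaves that open.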